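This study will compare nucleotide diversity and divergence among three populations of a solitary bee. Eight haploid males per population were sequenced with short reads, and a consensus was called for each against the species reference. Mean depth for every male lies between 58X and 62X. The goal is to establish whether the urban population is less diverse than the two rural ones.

The analysis will use standard pairwise estimates on all 24 males. Sequencing depth distorts such comparisons when some genomes are much shallower than others, because those genomes appear too close to the reference and to each other. That situation calls for admitting only genomes above the depth where distance levels off. Here every male is at about 60X, so depth differences cannot plausibly produce a population contrast. No depth cutoff, matching or correction is needed.

Reads with mapping quality below 20 will be excluded. Within each genome, we will mask calls with quality below 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

The distance between two males will be their number of differences divided by the number of sites called in both, including invariant sites. Within-population means will give π, and between-population means will give Dxy, for each chromosome. Uncertainty will be assessed by resampling large genomic blocks.

Conclusions will rest on the urban-to-rural comparison, since reference mapping can miss highly divergent sequence at any depth.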